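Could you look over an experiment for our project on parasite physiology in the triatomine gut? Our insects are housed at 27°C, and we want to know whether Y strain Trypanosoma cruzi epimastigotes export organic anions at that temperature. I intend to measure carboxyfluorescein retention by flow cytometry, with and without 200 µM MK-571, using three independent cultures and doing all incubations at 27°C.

Your temperature is the right one. Working at 27°C causes trouble when the aim is simply to detect transport with probenecid, indomethacin or azide, because those treatments shift few Y strain epimastigotes there and several times as many at 37°C. You, however, are asking what the cells do at the insect's temperature, and a warmer assay could not answer that. Your inhibitor also suits the job, since MK-571 produces a clear shift at 27°C.

Split each culture into a vehicle tube and a tube with 200 µM MK-571. Give both 5 µM carboxyfluorescein diacetate for half an hour in RPMI with glucose. Pellet the cells and resuspend them in RPMI without dye for a further half hour, renewing the inhibitor or vehicle. Draw the retention gate using the vehicle tube, and calculate how much MK-571 raises the percentage of cells inside it for each culture.

Carry out the whole experiment at 27°C as you proposed, and report the result as MK-571-sensitive transport at the vector's temperature.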